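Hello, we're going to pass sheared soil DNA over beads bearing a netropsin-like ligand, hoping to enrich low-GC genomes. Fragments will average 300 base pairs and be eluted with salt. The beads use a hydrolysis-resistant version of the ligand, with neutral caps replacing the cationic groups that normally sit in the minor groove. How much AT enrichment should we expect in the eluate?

I wouldn't promise any yet, because the durable version omits groups involved in choosing the binding site.

When the same feature grips a preferred partner and fits badly against others, its removal hurts the first and helps the rest. The outcome then depends on the leftover framework, and may lie beyond simple indifference.

Your cations probably favour AT-rich grooves, and may also be hindered by guanine amino groups. The netropsin backbone has its own liking for AT, so you might just see weaker enrichment. But if the balance shifts far enough, your genomes would leave in the flow-through and appear scarce in the soil.

Removing a recognition group can reverse sequence preference, as seems to happen with one stable analog of the crosslinker colibactin. Whether your beads do so has to be measured. Mix equal amounts of distinguishable, equal-length duplexes with one AT site or its singly and doubly GC-substituted versions. Load well below capacity on both parent-ligand and resistant beads in the same buffer. Measure each duplex's bound fraction, rank within each bead type, and commit your soil DNA only if the rankings agree.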